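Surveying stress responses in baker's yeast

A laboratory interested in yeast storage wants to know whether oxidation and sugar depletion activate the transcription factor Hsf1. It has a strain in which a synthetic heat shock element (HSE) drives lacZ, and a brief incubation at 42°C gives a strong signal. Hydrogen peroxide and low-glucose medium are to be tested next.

Success with heat qualifies a reporter only for heat. HSE-lacZ may register peroxide yet nearly miss glucose starvation, whereas Hsp26-GFP and Btn2-GFP, also strongly heat inducible, may do the opposite. Screening with one type and demanding confirmation by the other can therefore reject both treatments.

Build both types, tagging HSP26 and BTN2 at their own loci in separate strains. At OD600 0.2-0.8, test every reporter against each stress. Titrate peroxide into the millimolar range, including 3 mM for 30 minutes, and compare 0.05% with 2% glucose over several hours, expecting only slight induction. Transfer the mocks too.

Measure β-galactosidase per milligram of protein, and immunoblot the fusions relative to actin. Fold induction is the treated signal divided by the matched mock signal. Assign each stress whichever reporters respond reproducibly in wild type. One responding reporter establishes a candidate, whose Hsf1 dependence is then tested by mutating that promoter's HSEs. If none responds, report that activation was not detected.

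Evidence for these blind spots is limited and varies among laboratories, so verify the assignments in your own background.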